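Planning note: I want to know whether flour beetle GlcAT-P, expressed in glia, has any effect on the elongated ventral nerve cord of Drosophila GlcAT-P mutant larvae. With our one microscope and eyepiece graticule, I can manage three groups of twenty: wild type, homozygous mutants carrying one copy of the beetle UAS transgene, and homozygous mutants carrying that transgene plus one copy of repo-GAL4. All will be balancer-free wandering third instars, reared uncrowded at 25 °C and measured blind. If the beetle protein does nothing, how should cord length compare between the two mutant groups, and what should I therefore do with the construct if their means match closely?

Your two mutant groups should match under an inactive beetle protein only if nothing else that separates them affects the cord. Uncrowded rearing, common staging, removal of balancers and blind measurement take care of the obvious differences, and a graticule is adequate for a conspicuous elongation.

The cross, however, gives one group more than beetle protein. Those larvae also inherit the repo-GAL4 insertion and its linked background, and they make GAL4 throughout their glia, which help to shape and condense the cord. One copy is usually well tolerated, but that does not establish neutrality in a mutant whose cord is already abnormal. A driver effect could pass for an effect of the protein, or, less probably, cancel a modest rescue.

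The other group is not necessarily free of beetle protein either. UAS transgenes can leak without a driver, and a small amount of an enzyme may be enough. If leak already produces all the rescue this protein can give, adding GAL4 changes nothing and the means match despite a working construct. Your wild types would expose complete rescue, since all three groups would have short cords. They would not expose partial rescue, which is quite plausible for an enzyme from another species, because none of your groups shows how long the mutant cord is without the transgene. I can only guess how leaky your insertion is, but these measurements would not tell you.

Since you are asking about any effect, and the elongation is already established, wild type is the group you can best spare. Mutants carrying only the driver would give you both a transgene-free baseline and a comparison with GAL4 held constant.

Discarding the construct on matching means would therefore risk throwing away an active one. Keep it, and replace the wild types with homozygous mutants carrying one copy of repo-GAL4 alone. If all three mutant groups then agree within narrow confidence intervals, you can reasonably set it aside as having no appreciable effect under these conditions.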